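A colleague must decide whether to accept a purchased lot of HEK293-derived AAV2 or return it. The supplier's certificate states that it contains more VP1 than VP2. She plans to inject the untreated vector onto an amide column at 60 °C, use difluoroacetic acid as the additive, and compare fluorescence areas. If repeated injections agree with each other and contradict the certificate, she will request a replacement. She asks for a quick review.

Running hot and trusting consistent replicates is normal practice, but here it could get a good lot rejected. VP1 and VP2 are incompletely separated at 60 °C, so part of VP1's fluorescence is booked to VP2 on every injection. Their apparent ratio drops about twofold, which can be enough to put VP2 on top. Her own settings could create the very discrepancy she means to complain about.

She should equilibrate the column at 25 °C, where the two are almost fully resolved, and make her repeat injections there. The order of elution is VP3, a small extra peak, VP1 and VP2. Dividing the third area by the fourth gives the ratio she needs. Multiplying each area by 60 and dividing by the sum of all four gives copy numbers, which remain apparent without calibration.

Before disputing the certificate, she should also check the ranking by intact mass spectrometry, adding up extracted ion areas across each protein's proteoforms.

My recommendation is to approve the plan with the oven changed to 25 °C, and to base any return on those runs.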